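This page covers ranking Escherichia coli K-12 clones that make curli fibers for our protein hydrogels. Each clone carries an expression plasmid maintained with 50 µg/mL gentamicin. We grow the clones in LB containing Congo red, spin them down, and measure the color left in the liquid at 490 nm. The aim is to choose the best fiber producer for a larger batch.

1. Use gentamicin in the overnights, so that the starting cells carry the plasmid.
2. Pellet the cells and resuspend them in antibiotic-free LB to reduce carryover.
3. Leave gentamicin out of all assay cultures and controls. It can precipitate Congo red, which then spins down and is scored as curli binding. A blank containing the drug is an unreliable correction, since cells may alter the precipitation.
4. Incubate and spin sterile dye medium with and without gentamicin, because the evidence is only qualitative. A red pellet or paler supernatant signals interference.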